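A reporter assay is meant to tell you which amino acids a bacterial sensor kinase needs. You change one and watch the cells' response. Unfortunately, a remnant of kinase activity can produce the whole response, so badly damaged enzymes look healthy. You find them by purifying the proteins and timing their self-phosphorylation.

Now think of yeast shipping proteins into peroxisomes. The shuttle, Pex7, is so plentiful that deliveries continue in a transport mutant. Reduce it to a level that normal cells can still manage on, and the mutant fails. In both examples, the system has more capacity than the measurement calls upon.

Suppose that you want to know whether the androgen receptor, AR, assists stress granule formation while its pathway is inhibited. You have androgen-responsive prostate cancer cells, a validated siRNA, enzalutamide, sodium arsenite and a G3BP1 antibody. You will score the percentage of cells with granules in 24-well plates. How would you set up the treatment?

Notice that your score is a downstream outcome with an upper limit. Drive such an outcome hard, and cells with reduced capacity reach that limit too. Granules are your reporter, and the customary 500 µM arsenite supplies the surplus. It probably overrides AR's assistance, and you would go home believing that there was none.

The yeast suggests making something scarce, and the kinase suggests watching speed, but neither can give you the conditions. You have to know that enzalutamide sensitizes these cells, so that about 20 µM arsenite, inactive alone, now produces granules. Pretreat with 10 µM enzalutamide or vehicle for 24 hours. Find the lowest arsenite dose that works only with the drug, remembering that AR's effect is lost above 100 µM. Then fix knockdown and control wells at 30, 60 and 75 minutes. Knockdown only postpones assembly, so expect fewer positive cells at 30 and 60 minutes, and near equality by 75.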